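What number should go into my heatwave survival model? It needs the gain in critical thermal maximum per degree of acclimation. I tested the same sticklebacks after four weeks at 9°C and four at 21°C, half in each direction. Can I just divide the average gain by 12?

First compare your two groups at each temperature, with confidence intervals. Fish acclimated and tested warm can remain roughly 1°C more tolerant after a month of cold, while earlier cold seems not to affect warm scores. Averaging keeps half that excess, so your model would underestimate acclimation.

If the groups differ only at 9°C, use first-round data alone: (warm mean − cold mean)/12. The evidence comes from one killifish species, so sticklebacks may differ. For future runs, test cold first with constant-temperature controls, or lengthen the cold stay following warmth.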